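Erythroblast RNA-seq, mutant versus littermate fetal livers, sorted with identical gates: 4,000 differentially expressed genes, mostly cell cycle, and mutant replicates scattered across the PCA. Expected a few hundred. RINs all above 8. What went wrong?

Most likely, your identical gates captured different mixtures of maturation stages. If the mutation delays differentiation or alters CD71 or Ter119, the same gate no longer means the same cells. Erythroblasts shut down the cell cycle as they mature, so a modest shift produces thousands of hits, and variable severity would scatter the mutants. Good RINs only exclude degradation.

You can separate the possibilities using data you already have:

- For stage mixture, overlay forward scatter and marker intensities within the sort gate. Then plot early genes (Kit, Myb, Myc) against late ones (Slc4a1, Bpgm, Fech), or deconvolve against published stage profiles. If maturity tracks PC1, that is your leading explanation.
- For embryo age or batch, color the PCA by litter, sort day and library batch. Half a day matters in fetal liver. If samples group this way, add that factor to the model.
- For contamination, look for Hbb-y and Hbb-bh1 from primitive cells, Alb and Afp from hepatoblasts, and myeloid transcripts. Small mutant livers are more vulnerable, and stricter singlet and dump gates help with nonerythroid cells. Embryonic globins alone could also reflect derepression.
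- For misassigned samples, confirm each genotype from the reads, and check sex using Xist and Ddx3y.

Next, rerun the analysis with litter and a maturation score as covariates, testing against a fold change threshold of about 1.5. If the list collapses, composition probably explains most of it. If genotype and maturity barely overlap, however, no model can separate them, and you'll need another sort.

For that, take narrow windows of CD44 versus forward scatter within Ter119-positive cells, confirm matching morphology on cytospins, and use at least four or five embryos per genotype across three litters. Single-cell RNA-seq is the better choice if the mutation disrupts the markers themselves.

Keep the stage shift as a result, since it may be your main phenotype. An EdU pulse, compared within matched stages, will show whether there is also a true cell cycle defect.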